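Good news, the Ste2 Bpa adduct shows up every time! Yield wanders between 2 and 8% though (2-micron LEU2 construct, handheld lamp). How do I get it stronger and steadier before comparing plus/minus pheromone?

My first suspect is the handheld lamp, though 2 to 8% is already respectable for Bpa. I'd work in this order:

1. Fix the UV dose. Clamp the 365 nm lamp 2 to 3 cm above an open dish on ice, warm it up for 10 minutes, and keep volume, cell density and position constant. Try 5, 15, 30 and 60 minutes and use the start of the plateau. If yield keeps climbing, borrow a 365 nm LED or crosslinker.

2. Steady the expression. Copy number varies with 2-micron plasmids, and excess Ste2 can accumulate inside cells. Use fresh transformants, constant Bpa (1 mM) and the same mid-log harvest density. If scatter persists, try a CEN or integrated construct, accepting less signal.

3. Standardise sample handling. Ste2 aggregates when boiled, so use SDS-urea buffer at 37°C for 10 minutes. PNGase F sharpens the bands.

4. If you still need more yield, check upstream of LEU2 for a leucine tRNA gene, often unannotated. In pESC-LEU, it starts 463 nucleotides before the start codon and can sharply reduce Bpa incorporation. The effect in other vectors is uncertain, so if present, delete it, sparing the LEU2 promoter, and compare yields side by side.

To find the source of the scatter, irradiate three aliquots of one culture separately and load each twice. Disagreement between duplicate lanes implicates blotting, and between aliquots, irradiation or extraction. If all agree, suspect the cultures.

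For the comparison, split one culture, add 1 to 5 micromolar alpha-factor or vehicle, and irradiate side by side. Binding on ice limits endocytosis and ubiquitination, which could mimic a change. Measure adduct over total Ste2 on unsaturated blots, using at least three paired cultures.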